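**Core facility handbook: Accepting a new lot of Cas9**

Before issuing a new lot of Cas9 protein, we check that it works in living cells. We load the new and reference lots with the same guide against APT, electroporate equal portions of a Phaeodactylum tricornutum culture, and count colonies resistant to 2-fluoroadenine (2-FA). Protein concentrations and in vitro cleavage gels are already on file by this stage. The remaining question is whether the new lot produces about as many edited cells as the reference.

Run this assay on 2-FA agar supplemented with 5 µg/ml adenine. Plates containing the drug alone recover substantially fewer knockouts, and low counts make lots harder to compare.

1. **Include a guide-free portion.** This reveals any growth that is unrelated to targeted editing.
2. **Rest all portions without selection, starting with two days.** APT protein made before editing can still convert 2-FA into a toxic product, so it needs time to decline.
3. **Pour half-salinity L1 agar with 1.53 mg/L 2-FA (10 µM) and 5 mg/L adenine free base (37 µM).** Use one batch for both lots, so that a difference in medium cannot pass for a difference in enzyme. Keep the adenine even though it inhibits wild-type cells and the mutants lack its salvage enzyme. It improves recovery by an unknown mechanism and leaves selection effective.
4. **Spread each entire portion over several densities, recording the cells per plate.** Reliable counts require separate colonies without background growth.
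5. **Check viability with a small diluted sample on plain agar.** Adenine would inhibit the unedited majority and distort this reading.
6. **Incubate for two weeks or longer.** Earlier counts can miss colonies. Investigate any growth on the guide-free selection plates before accepting the run.
7. **Restreak colonies and genotype both alleles.** Survival alone does not confirm the edit.
8. **Compare the lots by yield.** Use yield = colonies × fraction confirmed as edited ÷ cells plated, which corrects for unedited survivors and unequal plating.

The dose and rest period are working values, and the size of the improvement is not well established. When first setting up the assay, divide one reference electroporation equally between 2-FA plates with and without adenine, with guide-free controls on each. Do not carry the supplement into stock cultures or assume that it suits another species or marker.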